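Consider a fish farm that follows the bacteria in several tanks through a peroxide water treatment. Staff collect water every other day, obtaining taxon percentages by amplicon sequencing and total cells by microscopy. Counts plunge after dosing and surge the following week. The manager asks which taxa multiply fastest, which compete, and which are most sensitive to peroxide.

Begin by dividing all counts by their grand mean and taking the variance. At about 1 or higher, leave growth rates from log-ratio Lotka-Volterra models uninterpreted. They may bear no resemblance to absolute estimates, whereas competition terms generally remain useful and treatment terms agree best. Inspecting the equation misleads, because load appears only beside the interactions.

Support for this pattern is sparse, especially at much higher variances, so verify it locally. Fit both log-ratio and log-abundance changes by ridge regression, subtract the reference taxon's coefficients from the absolute fit, and correlate each parameter class separately.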